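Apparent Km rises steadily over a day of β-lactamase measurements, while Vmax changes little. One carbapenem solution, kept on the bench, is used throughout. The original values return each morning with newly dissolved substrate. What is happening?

The carbapenem is almost certainly hydrolyzing on the bench. As the day goes on, each well contains less intact substrate than you think, so it takes a higher nominal concentration to reach half-maximal velocity. Saturating substrate still gives the same rate, which is why Vmax holds. Apparent Km is the true Km divided by the fraction remaining, so a doubling means about half has gone.

Dying enzyme would mainly lower Vmax. Competitive inhibition by breakdown products is also a poor fit, because they would increase along with the substrate in your dilution series and pull Vmax down too.

To confirm it, compare the old solution with a freshly dissolved one in the afternoon, using the same enzyme dilution. Dilute each to a nominal 100 µM, read near 300 nm, add enough carbapenemase to finish the reaction, and read again. The absorbance drop measures intact substrate (for imipenem, about 0.9 in a 1 cm cell). Replotting against those concentrations should bring the two Km values together.

To prevent the drift:

- Keep the stock on ice and replace it every two to three hours, warming only what each run needs.
- Dissolve it at a few millimolar in water or dilute MOPS near pH 7. Avoid Tris, pH extremes and very concentrated stocks, which speed breakdown.
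- For longer series, flash-freeze single-use aliquots at −80 °C and check one against fresh material. Weighing out dry portions to dissolve as needed is the safest fallback.
- If the loss is substantial even on ice, suspect β-lactamase carryover, and switch to fresh buffer and filter tips.

Your morning values are the ones to trust. You may be able to rescue later runs if the reactions went to completion, since each total absorbance change gives the actual starting concentration. Otherwise, repeat them, and finish each day with a repeat of one concentration below Km, where substrate loss shows most clearly.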